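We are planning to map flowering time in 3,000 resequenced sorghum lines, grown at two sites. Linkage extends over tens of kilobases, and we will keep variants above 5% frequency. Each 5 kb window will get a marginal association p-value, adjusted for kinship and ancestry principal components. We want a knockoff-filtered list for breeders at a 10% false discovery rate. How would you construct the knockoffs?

Most people would first ask about population structure, which your kinship and ancestry terms already address. My attention goes to the fact that your units are smaller than the reach of their correlations, yet each is scored in isolation. A unit with no effect then echoes its neighbours. A stand-in must echo them just as loudly, or the original wins too often and the estimated error comes out low.

With your linkage, one flowering gene could lend signal to several empty windows. Knockoffs that understate those correlations would send breeders more false leads than advertised.

In simulated human sequence scans, hidden Markov model knockoffs with marginal p-values can exceed the target, probably by this route. That applies even with the recommended 50 states and with common variants, whereas sequential regression knockoffs stay within it. For sorghum this is a suspicion, so start with sequential regression and check it with your own score.

Group tightly linked variants, and interpret each group as a whole. Work through the variants, regressing each dosage on nearby correlated variants outside its group and their existing knockoffs. Add permuted residuals to the predictions, producing five sets jointly, and score real and knockoff windows identically.

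Correlations between groups should survive when a variant is replaced by its knockoff. Finally, simulate hundreds of flowering traits with known causes on your lines and run everything. Quote 10% only if the average share of selected windows without a causal variant is no higher.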